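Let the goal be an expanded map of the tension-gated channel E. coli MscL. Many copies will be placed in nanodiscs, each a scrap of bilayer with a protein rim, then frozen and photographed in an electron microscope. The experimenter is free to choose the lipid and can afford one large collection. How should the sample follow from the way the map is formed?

A map averages particles, so an expanded map requires expanded particles. Their shape depends on the lipid. Matching a flatter channel to a thinner membrane suggests DMPC or DOPC, yet in nanodiscs both yield closed E. coli MscL. Long, saturated DSPC yields flattened, partly expanded channels. Hence, assemble with DSPC.

Flattening shows from the side, so obtain preliminary side-view averages in DSPC and DOPC. Divide the DSPC membrane-spanning height by the DOPC height. The best-resolved expanded state gives about two-thirds. When the ratio is clearly below one, collect generously.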